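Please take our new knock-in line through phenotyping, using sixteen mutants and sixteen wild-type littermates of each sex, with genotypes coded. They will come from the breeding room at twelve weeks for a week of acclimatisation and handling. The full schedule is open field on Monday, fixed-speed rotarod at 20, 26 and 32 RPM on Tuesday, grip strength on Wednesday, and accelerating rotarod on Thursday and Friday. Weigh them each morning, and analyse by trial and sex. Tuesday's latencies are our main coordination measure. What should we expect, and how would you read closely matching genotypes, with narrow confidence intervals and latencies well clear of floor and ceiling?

Tuesday will be these mice's first time on the rod, so I expect short, variable early trials, some improvement with practice, and earlier falls at higher speeds. On a typical 3 cm rod, 20 to 32 RPM is about 3 to 5 cm per second, an easy walking pace but a real balancing task for a novice. The risk is that both genotypes fall immediately and look alike for that reason. Latencies well clear of the floor would rule that out, just as staying below the cutoff would rule out too easy a task.

First exposure also mixes coordination with learning and nervousness. That would complicate a difference, but to produce a false match, some advantage would have to cancel a deficit across three speeds and successive trials, which I think unlikely. Lighter mutants could stay on longer than their coordination deserves, but the daily weights would reveal a gap of a few grams. Monday's open field is too mild to leave fatigue, and a week should be enough to settle after a room move.

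With 32 mice per genotype, the 95% interval on the difference extends about half a standard deviation either way, or about 0.7 within each sex. If animals vary by 30% of the mean, that is roughly 15% overall and a little over 20% per sex, with the mouse as the unit. I could therefore exclude a substantial impairment, though not a 5% one.

I will run the schedule as written. If the genotypes match as described, I will read that as good evidence that the knock-in leaves coordination on this task intact at about thirteen weeks, within the limits of the intervals. Grip strength and the accelerating trials will speak to strength and motor learning, while a later-onset phenotype remains an open question.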